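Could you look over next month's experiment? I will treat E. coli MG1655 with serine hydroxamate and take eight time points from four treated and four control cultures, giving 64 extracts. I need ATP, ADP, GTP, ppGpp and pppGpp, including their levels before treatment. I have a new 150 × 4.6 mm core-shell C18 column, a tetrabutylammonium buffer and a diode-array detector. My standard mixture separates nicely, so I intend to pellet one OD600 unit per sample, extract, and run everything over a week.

The most important change is to build EDTA washes into that week. Your column might last 250 injections, yet ppGpp can separate into overlapping sharp and flat components by injection 30–50. Later samples would then read low. Divalent metals probably collect on the column, and ordinary solvents leave them largely in place.

**First, establish a reference.** Record the area, width and symmetry of pure ppGpp now and at every tenth injection. ATP and GTP can look acceptable while it deteriorates. The onset estimate rests on limited experience, so let this standard guide you.

**Second, wash every 20–25 injections to begin with.** Check that pH 8 is permitted. Pump 20 mL of 5% acetonitrile, then 20–30 mL of 50 mM EDTA, pH 8.0. Follow straight away with 30 mL of 5% acetonitrile so that EDTA cannot precipitate during your subsequent organic wash. Reload tetrabutylammonium until retention holds steady. Wash more often if ppGpp distorts, and investigate column damage if washing does nothing.

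**Third, find out whether you need a second column.** Spike pilot extracts at the levels you expect. Despite good maintenance, resting ppGpp may be invisible, induced ppGpp may ride on a raised baseline, and pppGpp may never appear. If so, reserve C18 for ATP, ADP and GTP. Measure the other two on a 5 µm, 150 × 4.6 mm strong anion exchanger at 252 nm, pumping 0.36 M ammonium phosphate (pH 3.4, 2.5% acetonitrile) isocratically at 1.5 mL/min. Peaks elute earlier as it ages, so verify them with spikes every 10–20 runs.

**Fourth, change the harvest.** Collect about five OD600 units for basal ppGpp, filtering rapidly into cold acetic acid. Pelleting can cut ATP/ADP roughly tenfold.

**Finally, correct for losses.** Spike frozen duplicates before extracting, and divide each nucleotide's result by its own recovery: (spiked area − unspiked area) / pure standard area. Expect to lose about half the ppGpp.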